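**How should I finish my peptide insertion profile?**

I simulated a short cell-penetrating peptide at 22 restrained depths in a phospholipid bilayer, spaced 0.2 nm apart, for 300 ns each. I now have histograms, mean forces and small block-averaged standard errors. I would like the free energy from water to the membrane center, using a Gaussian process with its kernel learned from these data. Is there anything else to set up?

**Best answer:** Yes, learn the noise too, however good your standard errors are. It must cover whatever the kernel cannot describe. If it covers sampling alone, the fit can shorten its length scale until the insertion profile turns jagged.

On the covariance diagonal, put one unknown variance for all histogram free energies and a second for all forces. Marginalize the window offsets, then sample these variances, the amplitude and the length scale together, combining the leave-one-out score with broad log-scale priors. Average the predicted profiles. Support for this is thin, so confirm that the length scale isn't far below 0.2 nm.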